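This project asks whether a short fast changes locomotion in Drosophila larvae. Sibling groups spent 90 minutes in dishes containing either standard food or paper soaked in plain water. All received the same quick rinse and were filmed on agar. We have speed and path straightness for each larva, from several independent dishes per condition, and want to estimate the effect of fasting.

The standard analysis compares deprived with fed animals and attributes the difference to the missing food, which can mislead if the holding medium also removes water. That happens on 20% sucrose, where larvae become thirsty and plain water is enough to reverse their faster crawling. Our fasted larvae sat on water-soaked paper, with water available throughout and no concentrated solute. Osmotic thirst is therefore not a competing explanation, and we will use the standard analysis without adding a rehydration group.

We will average speed and straightness within each dish and treat dishes as the independent replicates. For each measure, we will subtract the fed mean from the fasted mean and report the difference with a 95% Welch confidence interval. Speed will be the primary outcome. The same tracking window and exclusion rules will apply to both conditions.

Faster or straighter crawling will be reported as a response to food deprivation. Because fasting withholds all nutrients together, the conclusion will concern food as a whole.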